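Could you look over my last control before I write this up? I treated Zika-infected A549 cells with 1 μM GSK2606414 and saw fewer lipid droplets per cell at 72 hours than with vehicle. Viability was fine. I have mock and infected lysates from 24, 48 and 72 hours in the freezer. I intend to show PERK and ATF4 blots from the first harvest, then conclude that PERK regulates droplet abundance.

Thaw all three harvests and probe each for phosphorylated and total IRE1α beside PERK. Under your conditions, expect the inhibitor to reduce IRE1α phosphorylation partly at 48 and 72 hours while looking selective at 24. The evidence is modest, so compare your own phospho-to-total ratios against vehicle at each harvest. Don't substitute ATF4 or spliced XBP1, which subside despite continued sensor phosphorylation. If IRE1α falls, titrate, although a lower dose is unlikely to separate the effects. Unless it does, report both sensors as affected and test the droplets with PERK knockdown.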